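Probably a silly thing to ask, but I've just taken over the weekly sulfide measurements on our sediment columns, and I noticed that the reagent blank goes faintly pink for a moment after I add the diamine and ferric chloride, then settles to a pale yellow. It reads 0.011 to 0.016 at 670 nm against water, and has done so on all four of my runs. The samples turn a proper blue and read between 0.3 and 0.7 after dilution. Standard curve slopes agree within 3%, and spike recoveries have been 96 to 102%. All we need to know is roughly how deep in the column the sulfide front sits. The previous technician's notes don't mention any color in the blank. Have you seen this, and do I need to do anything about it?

That brief pink is normal, and you don't need to do anything about it. Ferric iron oxidizes the diamine to a colored intermediate known as Wurster's red, which soon fades in the acidic reagent. With no sulfide present to form methylene blue, you are left with the pale yellow of the ferric chloride. The same thing happens in your samples, where the blue soon hides it. The previous technician probably thought it too routine to write down.

Your numbers show that the assay is working well. The blank is steady and only about 5% of your lowest sample reading at worst, the slopes agree, and the recoveries show no meaningful interference from the samples. For locating the front, the spacing of your sampling depths will matter far more than a few thousandths of absorbance in the blank.

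Keep subtracting each run's blank and reading everything after the same development time, usually 20 to 30 minutes. Use the same concentration threshold to define the front each week so that the depths are comparable. I would only make fresh reagent if the blank began climbing well above its usual range or stayed pink or blue, or if the slope started falling. Add a line to the protocol saying that a brief pink followed by pale yellow is expected, with your blank range, and the next person won't have to wonder.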